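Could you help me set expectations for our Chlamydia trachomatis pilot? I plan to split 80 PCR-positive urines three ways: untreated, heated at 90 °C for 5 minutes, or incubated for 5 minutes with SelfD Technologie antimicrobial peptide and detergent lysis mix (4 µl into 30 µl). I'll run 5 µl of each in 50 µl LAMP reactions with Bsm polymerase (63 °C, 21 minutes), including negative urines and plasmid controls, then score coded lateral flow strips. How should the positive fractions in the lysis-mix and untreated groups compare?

I start with where the target sits. Much of the chlamydial DNA in urine is inside tough elementary bodies or shed epithelial cells. Untreated urine supplies some free DNA, and more will leak out at 63 °C, but a 21-minute reaction leaves little time for slow release. A membrane-disrupting peptide with detergent should make more template available from the start.

What else could those reagents do? A cationic peptide can bind DNA and primers, and detergent can impair a polymerase or the antibodies on a strip. The mix is 4 parts in 34 during lysis and is then diluted tenfold, leaving about 1.2% of stock strength in the reaction. To reverse the comparison, that residue would have to cost more amplification than the released template adds. I don't know the formulation, but mild detergents are generally well tolerated at such dilutions, and much of the peptide should be bound to membranes and other urine components. I think net inhibition is unlikely, and a low-copy plasmid spike into treated and untreated negative urine would reveal it.

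I also wonder about losing template through dilution or nucleases, which this treatment may leave active. Each treated reaction receives 4.4 µl of urine instead of 5 µl, a 12% loss that even modestly better lysis repays, especially with several plasmid copies per organism. Five minutes gives nucleases little time to destroy a short target, and the untreated urine contains them too.

I would therefore expect a higher positive fraction with the lysis mix than without treatment. High-load urines should be positive both ways, with the gain coming from those near the detection limit, so most discordant pairs should favour lysis. The size of the gain depends on your bacterial loads, and I would still expect some of the 80 to be missed, because a few microlitres of crude urine supply less target than a typical PCR extraction.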